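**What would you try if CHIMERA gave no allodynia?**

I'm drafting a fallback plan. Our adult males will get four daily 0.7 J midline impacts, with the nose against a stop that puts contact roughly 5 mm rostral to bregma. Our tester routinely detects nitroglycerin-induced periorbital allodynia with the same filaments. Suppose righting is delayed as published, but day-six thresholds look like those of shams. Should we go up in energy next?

**Best answer**

Most people would doubt the von Frey technique, but your tester already picks up allodynia with it.

You would have one expected effect without the other. That pattern needn't mean too weak a stimulus, because a stimulus of adequate strength can be applied where it produces only some of its effects.

Delayed righting would show that your mice lost consciousness. Your nose stop, though, puts the hit where that happens with little or no change in facial threshold, for reasons still unproven. Turning up the energy could injure them more severely without giving you a headache model.

Try placement first, since the same impacts over bregma do produce periorbital allodynia. Ink the piston to see where it lands, then move the stop until contact is centered on bregma. Keep four hits at 0.7 J, and run shams, your original position and a bregma positive control together. If placement is the explanation, the bregma group should have clearly lower thresholds on day six, even though both injured groups right slowly.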